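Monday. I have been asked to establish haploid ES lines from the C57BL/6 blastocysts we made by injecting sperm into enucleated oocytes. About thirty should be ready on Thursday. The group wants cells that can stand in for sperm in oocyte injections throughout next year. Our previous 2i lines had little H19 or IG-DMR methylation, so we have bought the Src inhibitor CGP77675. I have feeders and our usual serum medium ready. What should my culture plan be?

A quick success at passage 5 would tell me, wrongly, that swapping inhibitors had solved everything. Cells left in serum gradually lose both imprints even with the Src inhibitor. I cannot simply omit serum on Thursday, though, because outgrowths started without it fail to passage.

So my constants will be feeders, 1.5 µM CGP77675, 3 µM CHIR99021, 1,000 U/mL LIF and penicillin/streptomycin. I will remove the zonae and plate in DMEM with 15% FBS, nonessential amino acids, nucleosides, glutamine and β-mercaptoethanol. After the first or second passage, everything moves for good into 1:1 DMEM/F12 and Neurobasal with N2, B27 and 2 mM GlutaMAX, without serum. That change goes on the calendar now.

I will sort regularly for haploids and run bisulfite sequencing of both DMRs early and again at late passages. Global methylation would not tell me whether they had survived. Serum is only the likely culprit, since the basal medium changes too, and few lines have been followed. I need those late measurements on my own cells.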